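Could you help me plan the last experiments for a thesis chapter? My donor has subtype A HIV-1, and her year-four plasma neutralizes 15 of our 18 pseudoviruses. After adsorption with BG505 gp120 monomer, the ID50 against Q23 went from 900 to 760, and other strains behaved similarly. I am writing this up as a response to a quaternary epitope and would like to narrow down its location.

Test the N332 supersite before settling on that description. Perhaps half of broad plasmas that rely on it retain most activity after monomer adsorption.

1. Obtain single and double supersite glycan knockouts in Q23 and several other sensitive strains across subtypes. Doubles catch antibodies that fall back on nearby glycans.
2. Titrate untreated plasma against mutants and parents, including apex mutants alongside.
3. Accept N332 dependence if supersite knockouts consistently lower titers in over three backgrounds, despite your adsorption.

Reports of this mismatch are inconsistent, so look for it in your other donors too.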